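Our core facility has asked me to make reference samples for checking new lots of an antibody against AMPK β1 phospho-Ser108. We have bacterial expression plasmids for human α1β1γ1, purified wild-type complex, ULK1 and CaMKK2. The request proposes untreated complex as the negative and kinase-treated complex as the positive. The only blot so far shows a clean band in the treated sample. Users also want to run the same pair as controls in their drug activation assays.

The negative is the part I need to change. Wild-type AMPK autophosphorylates Ser108 in E. coli, so I should expect over half of it to be modified before I add anything. A good antibody would stain that sample, and I might reject the lot as nonspecific.

Kinase-dead α1-D141A would solve the blot problem but be useless for activation assays. Phosphatase treatment is possible, though I would have to verify completion and remove the phosphatase. The α1-C176S complex should give me both properties directly, with no detectable pSer108 and an enzyme that still works.

I will replace the cysteine two positions after the conventional Thr172 and express the complex in E. coli without an upstream kinase. I will stay with α1β1γ1, because support for this approach is thin and does not cover other isoforms.

My first blot will compare equal amounts of untreated mutant and wild-type, using an established antibody lot and CaMKK2-treated wild-type as the positive control. In the untreated pair, I expect no pThr172 and a pSer108 band only for wild-type. Total α1 and β1 must match, since losing β1 would also give a blank lane. I will confirm occupancy by mass spectrometry so that the antibody is not certifying its own standards.

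Then I will check that A-769662 plus AMP activates the mutant synergistically. If it does, I will split the batch and incubate both halves with MgATP, adding ULK1 to only one. I will try 30 minutes first and verify that only the ULK1 half gains pSer108, with neither gaining pThr172.

Finally, I will test both halves with 20 μM A-769662, expecting greater activation after ULK1. That kinase modifies other AMPK sites too, so I need a C176S complex carrying β1-S108A before crediting the difference to Ser108. The label on the negative will explain that a weak response to the drug alone is normal.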